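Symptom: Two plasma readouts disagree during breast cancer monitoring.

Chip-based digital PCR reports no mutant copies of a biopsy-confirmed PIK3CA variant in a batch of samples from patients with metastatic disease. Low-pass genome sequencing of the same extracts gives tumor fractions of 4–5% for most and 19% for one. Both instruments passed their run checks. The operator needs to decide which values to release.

Establish the sequencing background before releasing either group. Run known low-burden patient plasma and healthy plasma withheld from normalization through the identical workflow, since donors alone can look deceptively clean. Copy number estimates stall around 5% in some laboratories and drop to zero in others.

If your controls reach 4–5%, label that cluster unquantifiable. The 19% result then stands well clear and may be real, so compare its gains and losses with the biopsy. Do not overrule it with the chip's detection limit, which applies only to the PIK3CA variant.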